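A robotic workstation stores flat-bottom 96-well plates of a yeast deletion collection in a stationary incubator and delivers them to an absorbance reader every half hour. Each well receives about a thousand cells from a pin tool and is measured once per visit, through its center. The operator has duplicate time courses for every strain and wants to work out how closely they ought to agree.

For N founders, counting error is 1/√N, or about 3% here. But settled yeast divide in place, so a beam covering a fraction f of the floor follows only about fN microcolonies. If f were 0.05, that error alone would be 1/√50, or 14%, and uneven settling adds more. Position stops mattering when growth covers the floor evenly. Therefore, inoculate near OD600 0.01 in 200 µL. That density is provisional for this workstation, so test several in quadruplicate and select the lowest giving continuous lawns and coinciding curves.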